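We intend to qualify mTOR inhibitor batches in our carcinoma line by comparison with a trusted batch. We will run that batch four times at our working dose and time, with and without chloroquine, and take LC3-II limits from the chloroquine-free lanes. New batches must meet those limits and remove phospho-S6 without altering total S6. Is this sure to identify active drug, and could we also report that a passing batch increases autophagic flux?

Begin with the balance: the change in LC3-II equals formation minus degradation. An active inhibitor can make that difference positive or negative. In RCC4 cells, 40 µM temsirolimus lowers LC3-II at 9–16 hours, so a universal demand for a rise fails.

Equivalent batches should shift the balance alike under identical conditions. Your reference runs therefore supply the right direction and limits, provided the response is reproducible. Loss of phospho-S6 with steady total S6 then confirms mTOR inhibition. Read it without chloroquine, which can partly restore the signal. Together these make a sound activity test.

Flux does not follow from a pass, because one level can result from different pairs of rates. Faster clearance probably explains the RCC4 fall, but chloroquine could also mask reduced formation. To examine flux, add chloroquine for only the final 2 hours and calculate, for drug and vehicle separately:

Accumulation = LC3-II with chloroquine − LC3-II without it.

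Use your planned criteria to release batches, and report support for increased flux only if accumulation is greater with drug.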